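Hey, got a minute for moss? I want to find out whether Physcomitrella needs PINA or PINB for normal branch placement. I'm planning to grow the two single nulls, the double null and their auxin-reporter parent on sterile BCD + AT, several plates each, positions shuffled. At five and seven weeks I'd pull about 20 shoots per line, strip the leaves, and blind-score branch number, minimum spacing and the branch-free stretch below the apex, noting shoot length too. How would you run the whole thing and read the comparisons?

Sure, let's first ask whether leftover transport could hide a phenotype. With true nulls propagated through many divisions, any original PINA or PINB protein is long gone. PINC remains, and auxin may also move through plasmodesmata. Diffusion across a millimetre takes very roughly an hour in free solution, and even a hundredfold slowdown in tissue gives days, against weeks of growth. Other routes could therefore sustain a normal pattern. That would limit claims about all PIN transport, but we are asking whether these two genes are needed, and the double null tests that directly.

Now let's see whether we have enough shoot to measure. We expect roughly a few tens of leaves and a handful of branches on the larger shoots. Minimum spacing needs two branches, and an unbranched shoot gives only a lower bound on the branch-free zone, so the five-week sample may be thinner. The seven-week harvest and your length records should cover that. With 20 shoots per line, we can detect roughly a one-standard-deviation difference, or somewhat larger if plates vary much.

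So we run it as planned. We start equal-sized inocula together on equal agar volumes, at about 23 to 25°C under one light regime, and use separate plates for each harvest. We take the largest few shoots per colony by a fixed rule, spread across plates, and record leaf number and each branch's node as we strip them. We then compare each mutant with the parent at each age, accounting for plate and shoot size.

If a single null differs, that gene is needed for normal placement. If only the double differs, the two act redundantly. More branches or a shorter bare zone indicate weaker inhibition, while closer branches indicate altered spacing. If the double matches the parent, neither gene is needed under these conditions, within the precision we achieve.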